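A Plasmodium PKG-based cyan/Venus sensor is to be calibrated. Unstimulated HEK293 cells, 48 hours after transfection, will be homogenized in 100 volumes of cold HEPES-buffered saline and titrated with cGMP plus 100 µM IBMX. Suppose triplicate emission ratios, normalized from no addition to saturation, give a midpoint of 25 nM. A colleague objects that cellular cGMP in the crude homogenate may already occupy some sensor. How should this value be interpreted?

Your colleague's mechanism is possible, but the dilution makes it small. Unstimulated HEK293 cells have little guanylyl cyclase activity, and their cGMP is probably in the nanomolar to tens-of-nanomolar range. Even a generous 100 nM becomes about 1 nM in your homogenate, occupying roughly 4% of the sensor and shifting the midpoint by about 1 nM. A substantial distortion would need around 1 µM in the original cells, which is implausible at rest. Bound cGMP re-equilibrates on dilution, and IBMX should cause little accumulation with cyclase and GTP so dilute.

The sensor could also bind enough added cGMP to make the free concentration lower than the nominal one. Roughly 1 µM sensor averaged across the cells would become 10 nM, raising the midpoint by about 5 nM for one binding site. This is probably a modest correction unless expression is very high, and an unchanged midpoint after further dilution would exclude it.

You can read 25 nM as the sensor's apparent cGMP EC50 in this buffer and at this temperature. Endogenous cGMP is unlikely to have appreciably altered either that value or the response range.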